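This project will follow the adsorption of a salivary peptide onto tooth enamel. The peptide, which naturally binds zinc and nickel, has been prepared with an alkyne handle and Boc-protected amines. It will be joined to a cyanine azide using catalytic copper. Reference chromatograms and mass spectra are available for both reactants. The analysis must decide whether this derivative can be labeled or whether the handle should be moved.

A blank result with copper and ascorbate alone could wrongly condemn the handle. Protecting amines leaves other metal-binding groups that may withhold the catalyst. Our decision will therefore rest on reactions containing a copper ligand from the outset.

The primary reaction will contain 8 mM peptide and two equivalents of azide in DMF under argon. Provisional loadings are 0.2 equivalents each of premixed copper(I) iodide and 2,2′-bipyridine, and 0.4 of sodium ascorbate. Because the benefit rests on little evidence and may not generalize, a matched reaction will omit bipyridine.

LC-MS will follow two hours at room temperature, with slow reactions then warmed to 60°C. Success requires alkyne depletion and a new peak combining dye absorbance with the summed reactant mass.

If conversion stalls, we will couple the azide to a simple alkyne with and without peptide. Failure in both will implicate reagents or oxygen. Inhibition only with peptide will suggest trapping and prompt tests of more complex, THPTA or TBTA before any redesign.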